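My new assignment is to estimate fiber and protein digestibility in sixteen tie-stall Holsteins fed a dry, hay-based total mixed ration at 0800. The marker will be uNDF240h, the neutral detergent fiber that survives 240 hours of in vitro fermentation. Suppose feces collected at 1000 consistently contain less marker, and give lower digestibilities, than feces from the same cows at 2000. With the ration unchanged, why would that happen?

That would fit a known daily cycle. The marker and calculated fiber and protein digestibility bottom out 0–4 hours after feeding, and peak between about 8 and 20 hours, depending on the measure.

I know the arithmetic. On a dry matter basis, digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)], so more fecal nutrient per unit of marker gives a lower answer.

I do not know the biological cause. Meals and rumination may move digesta unevenly, but circadian gut motility or the milking and resting routine could be responsible instead. I therefore cannot assume that shifting feed delivery would shift the best sampling hour.

More cows or days at 1000 would repeat the underestimate, and 2000 may sit near the peak. If I could visit only once daily, I would provisionally choose 1600, for which evidence is limited. Covering the whole cycle does not require knowing its cause, so I will sample every 2 hours for 72 hours and pool each cow's samples into 24-hour composites.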